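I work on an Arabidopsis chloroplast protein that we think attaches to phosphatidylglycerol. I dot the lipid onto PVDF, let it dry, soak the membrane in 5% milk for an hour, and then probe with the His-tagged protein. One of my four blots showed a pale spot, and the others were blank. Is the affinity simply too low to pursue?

You cannot tell yet, because soaking in milk first can make real binding faint or erratic. Milk proteins may cover the lipid before your protein reaches it. Let blocking and binding happen together: mix your protein at 1–5 µg/mL into fresh 5% skimmed milk in PBS with 0.1% Tween 20, and lay the dried, unblocked membrane directly in it. Rock for 1.5 hours at room temperature, then wash and detect as before. Few proteins have been examined this way, so compare both orders using equal protein incubation times and one exposure.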